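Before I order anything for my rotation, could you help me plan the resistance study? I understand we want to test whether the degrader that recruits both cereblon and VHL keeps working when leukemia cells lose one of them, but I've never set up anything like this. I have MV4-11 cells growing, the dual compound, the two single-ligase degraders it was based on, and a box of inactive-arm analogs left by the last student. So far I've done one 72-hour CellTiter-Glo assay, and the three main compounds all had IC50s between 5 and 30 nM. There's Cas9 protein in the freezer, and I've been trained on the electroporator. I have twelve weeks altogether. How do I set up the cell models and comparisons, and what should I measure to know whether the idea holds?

I'd make four MV4-11 populations: a nontargeting control, a CRBN knockout, a VHL knockout and a double knockout. The idea holds if each single-ligase degrader fails without its ligase, while the dual compound works in both single knockouts and fails in the double. Use pools, since cloning would consume much of your rotation.

In weeks one and two, order two or three synthetic guides per gene, a nontargeting guide, genotyping primers, and antibodies to both ligases and your target. Place VHL guides downstream of codon 54, since a second start there makes functional protein. Test for mycoplasma and confirm the analogs' identities by LC-MS and the old records, since mass can't distinguish epimers. Run them in parental cells to see whether each arm can work alone, but don't use them to predict the knockout shifts. A VHL-inactive epimer may reach higher levels in cells and match the dual compound through cereblon alone, even when losing VHL would cost substantial potency.

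In weeks three to five, electroporate about 200,000 cells with 40 pmol Cas9 and 100 pmol guide, precomplexed for 15 minutes, using your instrument's recommended program. After five to seven days, check by blot and Sanger sequencing with ICE, aiming for over 85% frameshifts. Keep two independent guides per gene and freeze immediately, because VHL knockouts may grow slowly and be overtaken.

In weeks six to nine, test all three degraders from 0.1 nM to 10 µM in three independent experiments. Measure target loss at about six hours, reporting DC50 and maximum degradation, and repeat your 72-hour CellTiter-Glo, normalizing each line to its own DMSO wells. Degradation is the key readout because the warhead may kill through inhibition alone, which an analog with both arms inactive would reveal. Decide beforehand what counts as success, such as under a fivefold shift for the dual compound. Include a mix of the two single degraders to see whether one molecule offers any advantage. Add the epimer in the VHL knockout, where it should overlay the dual compound if the pair is well matched.

Leave the last three weeks for repeats and rechecking the pools. If editing is poor, electroporate again or briefly select with the matching single-ligase degrader, recognizing that this can enrich other resistance mechanisms. If VHL knockouts won't grow, test the dual compound after pretreating with free VHL ligand, such as 20 µM VH298, confirming that this blocks the VHL-only degrader.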